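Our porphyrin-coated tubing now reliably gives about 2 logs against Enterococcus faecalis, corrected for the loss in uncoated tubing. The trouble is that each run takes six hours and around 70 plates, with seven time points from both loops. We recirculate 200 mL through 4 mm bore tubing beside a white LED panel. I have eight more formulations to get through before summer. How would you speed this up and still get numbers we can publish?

Screen the eight formulations at a single exposure time, and save full kinetics for the best two. Switching to drop plating also helps immediately: triplicate 10 µL spots of four dilutions fit on one plate, taking a full run from about 70 plates to 14. Compare it with your spread plates once, and keep 100 µL spreads for samples likely to fall below about 3,000 CFU/mL.

For the screen, run loops in parallel on a multichannel pump, with one uncoated loop and your current coating in every session. Sample at the start and when the current coating gives about 1.5 logs, leaving room to see better and worse performers. Use three independent cultures and rotate positions along the panel.

Give each loop a foil-wrapped twin. Coating can change how many cells stick, so subtracting the whole uncoated loss may understate or overstate killing. Instead, take each coating's lit minus dark log reduction and subtract the same difference for uncoated tubing. Recheck your 2 logs this way too.

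To shorten runs, cut the volume to 50 mL while keeping the illuminated length and flow rate. Each metre holds only about 12.6 mL, so if most of your liquid sits in the reservoir, killing could be up to four times faster. Verify that with your current coating first.

Without a suitable pump, rock sealed, part-filled tubing segments under the panel, then confirm the ranking in flow.

For publication, run the finalists in biological triplicate with four or five time points, coated and uncoated dark controls and a leaching check. Report irradiance, light dose, coated area per volume, detection limit and the control losses.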